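Sequencing a drug's target gene is meant to tell you whether a bacterium is susceptible. In Mycoplasma bovirhinis, from cattle, primers designed on the reference strain miss a divergent second version of that gene. The mutation associated with low susceptibility often sits only there, so the read comes back reassuringly normal.

Now think of someone examining skin scrapings for scabies, with a checklist of mites, eggs and droppings. The blade chops mites up, and hatching breaks eggs. A slide holding only pieces may be searched completely and called negative.

Both workers recognise one version of their quarry, and record the others as nothing. Keep them in mind for this problem.

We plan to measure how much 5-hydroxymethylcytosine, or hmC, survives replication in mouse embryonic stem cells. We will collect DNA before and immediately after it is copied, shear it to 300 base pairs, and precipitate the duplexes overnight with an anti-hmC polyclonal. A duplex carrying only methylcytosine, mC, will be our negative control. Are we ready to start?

Again, we are trusting one detector with a target that comes in several versions, and anything that passes into an unrecognised version will seem to vanish. The antibody is our primer pair, or our checklist. The versions arise because each CpG has a cytosine on both strands, and copying puts an unmodified C opposite the old hmC.

No analogy can tell you which version gets missed. It happens that a polyclonal can bind hmC/mC and hmC/hmC while barely binding hmC/C, even at high concentration. We would probably mistake copying for erasure. Our control would look fine, because mC/mC binds poorly too.

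The evidence is thin and the mechanism unknown, so titrate your own lot in gel shifts against matched hmC/C and hmC/mC duplexes. Then, where the microbiologist has to add primers, we can remove the difference between versions. Denature the DNA before precipitation, include an IgG control, and accept losing the information about partners.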